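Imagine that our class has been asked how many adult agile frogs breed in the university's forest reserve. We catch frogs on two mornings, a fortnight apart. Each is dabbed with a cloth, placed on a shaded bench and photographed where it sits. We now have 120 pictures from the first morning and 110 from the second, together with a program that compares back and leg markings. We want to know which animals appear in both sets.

Think about what the program receives. The folded legs conceal part of the pattern. Across the rest, every bump and muscle can cast a shadow, despite our cloth and our shade, and the program may match those shadows as though they were pigment. We get better pictures by putting the frog under water, where gloss and shadows largely disappear, and holding it so that its legs always lie the same way.

Begin by rinsing the animal in a separate tub. Prepare a plain vessel with sufficient clean, amphibian-safe water to cover it, refilling whenever specks or bubbles show. Now comes the part that matters most. Your partner holds the ankles, briefly submerges the frog with its back facing up, and gently guides the legs behind it. Never twist or fully straighten them, and leave the lower-leg pattern uncovered. Under an umbrella, without flash, you photograph the complete animal through still water, looking squarely at its back.

At the computer, keep the clearest frame. Because skin tone can shift over a few weeks, store exposure curves for pale through dark frogs and apply the most revealing. Turn all images the same way and select body and legs together, even if that includes fingertips.

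Next, test yourselves. Search verified recaptures against a database of realistic size holding one correct partner each. The false rejection rate at rank k equals the number of partners ranked worse than k divided by the pairs searched. Work it out at 1, 10 and 20 to decide how far down to look. Inspect misses for matches on shadow or background, and slip in frogs without partners to see whether observers wrongly accept one.

Without a helper, or with delicate animals, photograph them loose in water and review ten or more candidates. Holding them submerged mainly helps the right frog come first. Finally, the evidence is narrow, and sitting poses have not been tested directly. Repeat the performance check outdoors, between years or with another species.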